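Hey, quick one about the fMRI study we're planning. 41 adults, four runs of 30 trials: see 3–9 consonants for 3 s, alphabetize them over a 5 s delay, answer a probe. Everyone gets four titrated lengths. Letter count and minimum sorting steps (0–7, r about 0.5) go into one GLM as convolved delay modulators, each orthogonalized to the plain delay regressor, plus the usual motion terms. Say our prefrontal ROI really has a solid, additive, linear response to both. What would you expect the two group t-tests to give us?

The number that catches my eye is the 0.5 correlation between letter count and sorting steps, since each slope is estimated from the variance that its regressor doesn't share with the other. That leaves about 75% unique, though. The variance inflation factor is 1/(1 − 0.25), or 1.33, so first-level standard errors are roughly 15% larger than with uncorrelated predictors, and the betas stay unbiased. Convolution may shift the correlation a little, but it would need to approach 0.8 or 0.9 to hurt much. Orthogonalizing each modulator to the plain delay regressor essentially mean-centres it, so neither gets handed the shared variance.

With 120 trials per person and 41 people, you can easily afford that loss of precision. Given a solid, additive, linear response, I'd expect both one-sample t-tests to come out positive and significant. One will reflect the increase in activity per extra letter with sorting steps held constant, and the other the increase per extra step with letter count held constant.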